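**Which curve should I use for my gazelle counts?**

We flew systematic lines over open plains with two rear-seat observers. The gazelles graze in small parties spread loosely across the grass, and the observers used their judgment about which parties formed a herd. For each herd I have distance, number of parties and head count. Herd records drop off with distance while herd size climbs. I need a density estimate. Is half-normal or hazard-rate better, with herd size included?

**Best answer:** You may need neither. Parties around the flight path can get reported as several herds, especially by observers facing opposite ways, while a similar spread in the distance gets called one. Either curve would treat that as missed small herds and add animals you already have, even with size included. A false detection probability of two-thirds would raise your estimate by half.

Bin your distances into equal widths and **add up the parties and the gazelles in each bin**, overall and for each year. Redrawing herd boundaries does not create or remove animals. Bootstrap the flight lines too, because one giant herd can prop up an outer bin.

If those sums hold level out to some distance w, treat that range as a strip transect. Density is the gazelles inside it divided by 2w times total line length. Take w from your own plots and see that smaller values agree.

If the sums sink as well, reduce w or fit your curves, preferably to individual parties.

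Level sums cannot reveal animals missed equally everywhere, so call the strip figure an index unless you have measured that loss.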